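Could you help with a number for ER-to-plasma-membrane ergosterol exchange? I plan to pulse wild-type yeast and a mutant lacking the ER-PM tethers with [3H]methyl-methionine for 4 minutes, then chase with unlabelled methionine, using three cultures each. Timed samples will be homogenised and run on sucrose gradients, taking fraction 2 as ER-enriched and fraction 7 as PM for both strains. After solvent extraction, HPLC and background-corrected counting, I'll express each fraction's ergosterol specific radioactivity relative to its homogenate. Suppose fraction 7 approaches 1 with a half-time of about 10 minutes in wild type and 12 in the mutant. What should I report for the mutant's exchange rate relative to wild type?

The comparison depends on fraction 7 reporting the same thing in both strains. Without tethers, less cortical ER may travel with the PM, so the wild-type fraction could carry more newly labelled ER ergosterol and appear to equilibrate early. However, the PM is much richer in ergosterol and should dominate that fraction's sterol mass. Contaminating ER would mainly raise the starting value, and its excess label would then decay through the same exchange you are measuring. In a two-pool system, a fixed admixture changes the curve's amplitude while leaving its time constant alone. Hiding a severalfold defect would take mixing so severe that little rise remained to fit. That is unlikely with a well-resolved time course, and Pma1 and Dpm1 blots would document the separation.

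The methionine also does more than label ergosterol. It enters protein and, through S-adenosylmethionine, phosphatidylcholine and sterol precursors, but extraction and HPLC separate these from your product. Labelled precursors will keep becoming ergosterol briefly into the chase, so the half-time includes some biosynthetic delay. Normalising to each homogenate removes differences in total incorporation, though not all of that delay. It could account for a minute or two, but would have to dominate both curves to conceal a large difference.

Finally, homogenisation and the long spin give sterol an opportunity to move between membranes. Ergosterol is very insoluble, however, and cold and dilution suppress protein-mediated transfer. Extensive exchange in the tube would put even your earliest samples near 1, which your curves argue against.

I would fit both curves with a free starting value and report apparent rate constants of about 0.069 per minute for wild type and 0.058 for the mutant. The mutant's relative rate is 10/12, or about 0.8. That small difference may well lie within your culture-to-culture variation, so the reading is that ergosterol exchange is largely preserved without the tethers.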